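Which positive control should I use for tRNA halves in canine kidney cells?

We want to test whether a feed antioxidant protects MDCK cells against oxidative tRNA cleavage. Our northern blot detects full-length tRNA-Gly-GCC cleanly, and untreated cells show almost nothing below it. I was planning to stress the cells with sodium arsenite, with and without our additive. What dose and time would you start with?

Start with menadione instead, at 100 µM for 2 hours. In human U2OS cells, N-acetylcysteine eliminates menadione-induced halves but spares arsenite-induced ones, so arsenite could make a useful antioxidant look inactive.

Abundant halves require RNases leaving their inhibitor RNH1 plus oxidative inactivation of the ligase RTCB. Menadione supplies both, arsenite just the release, and hydrogen peroxide just the inactivation.

Reports are inconsistent and dog cells may differ, so titrate dose and time against vehicle. Check that 5 mM N-acetylcysteine removes the band, then try a non-thiol antioxidant, because thiols can trap menadione directly.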